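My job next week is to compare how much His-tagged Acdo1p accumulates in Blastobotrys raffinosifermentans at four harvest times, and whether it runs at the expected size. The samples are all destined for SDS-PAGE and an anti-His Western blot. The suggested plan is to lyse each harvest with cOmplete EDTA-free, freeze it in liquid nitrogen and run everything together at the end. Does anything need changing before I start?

Seeing Acdo1p next to that tablet makes me pause. The cocktail can suppress nearly all of its catechol dioxygenase activity, and liquid nitrogen wipes the activity out. If I were measuring catechol conversion, I would need fresh lysate that had met neither.

But these tubes are only going onto gels. I will be denaturing the protein in SDS anyway, and the antibody recognises the tag whether or not the enzyme can turn over. What matters here is keeping the polypeptide intact and treating all four harvests alike. Protease inhibitors and freezing both help with that.

I'll lyse on ice, measure total protein and freeze single-use aliquots. At the end of the week I'll load equal amounts beside a size marker and an empty-vector sample, and check loading with a total-protein stain. I'll describe the bands in terms of abundance and apparent size, which is all I have been asked about.

The plan suits the job, so I'm keeping both the cocktail and the freezing.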